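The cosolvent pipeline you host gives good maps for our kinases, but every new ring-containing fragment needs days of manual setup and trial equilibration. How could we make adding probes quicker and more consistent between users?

Build a shared, versioned probe library with one automated setup and validation script, so that each fragment is prepared only once. Ring probes often aggregate, which longer equilibration cannot fix, so check a few past failures for clusters first.

1. Take a SMILES string with an explicit protonation state and tautomer, and generate parameters by one route. Use GAFF2 with AM1-BCC for Amber proteins, or CGenFF for CHARMM, flagging poorly assigned terms for review.
2. Run protein-free boxes at 0.1, 0.25 and 0.5 M in parallel, with three 50 ns replicas each, since short tests miss slow clustering. Include charged aromatics, which can stack despite their charge.
3. Apply fixed pass criteria for largest cluster size, radial distribution functions and drift in uniformity, calibrated on probes that already work.
4. Keep the highest passing concentration. If none passes, or you need more probe, retry automatically with repulsion between uncharged dummy atoms at the aromatic ring centres. Start with a Lennard-Jones pair Rmin of 12 Å and ε of 0.0001 kcal/mol, zeroed against all other atom types, and tune per probe. Then fall back on a smaller or more soluble analogue.
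5. Store the parameters, water model, concentration, repulsion settings and reference density together, and have production runs read that record directly.
6. Check each new probe on one familiar kinase, where hinge-binding fragments should recover the hinge.

Before writing much code, look at CosolvKit, which already automates system building and supports repulsive terms. Validating your ten most requested rings in one batch would spare most users any setup.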